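Targeting a methylating enzyme to a DNA element is meant to show whether methylation controls it. In leaves, a dependent element can appear indifferent, probably because the plant has methylated it already. The recommended tests are to remove methylation, or to move into yeast, which has none.

When a host may be applying the treatment itself, lowering the baseline can reveal more than pushing harder.

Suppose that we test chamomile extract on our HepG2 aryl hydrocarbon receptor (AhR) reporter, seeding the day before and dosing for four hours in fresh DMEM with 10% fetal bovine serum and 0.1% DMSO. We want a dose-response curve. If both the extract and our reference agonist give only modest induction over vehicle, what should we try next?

Two additions falling flat in a shared environment suggest that the environment may be doing their work. Here the medium is the leaf, and raising the dose would leave the high denominator untouched. Our counterpart to yeast requires only a different fluid.

DMEM activates AhR even when shielded from light, reaching perhaps 200–300 times the signal in phosphate-buffered saline (PBS). Fetal serum cancels an unpredictable share of this. Proceed as follows.

1. Prepare non-toxic dilutions in warm calcium- and magnesium-free PBS, matching solvents throughout.
2. Aspirate the medium, rinse gently, and add 100 µL per well of a 96-well plate.
3. Include triplicates with and without the antagonist CH-223191 at 10 µM. It should barely lower the vehicle signal.
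4. Incubate for four hours at 37°C, check attachment, and lyse.
5. Repeat in pure adult human serum and report both curves, since extract and reference may trade places.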